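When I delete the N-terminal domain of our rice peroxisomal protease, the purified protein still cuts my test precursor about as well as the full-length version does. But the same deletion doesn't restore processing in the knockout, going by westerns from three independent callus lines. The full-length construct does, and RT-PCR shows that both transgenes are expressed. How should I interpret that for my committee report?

Report that the domain is dispensable for cleaving this substrate in vitro, but that the deletion fails to complement, for reasons still unresolved. RT-PCR only establishes that transcript is present. I'd check these in order:

1. The truncated protein may be unstable. Blot for it beside the full-length version, using a retained epitope, and screen more lines if levels are low.
2. It may not reach peroxisomes. Check by fractionation or a fluorescent fusion, keeping any C-terminal PTS1 free. If it is mislocalised, add a strong PTS1 and retest rescue.
3. The domain may be needed for specific processing, partner binding, regulation or substrate access in cells. This becomes the leading explanation if abundance and location are normal.

Also compare time courses with limiting enzyme, since an endpoint digest can hide a substantial catalytic defect. If this is DEG15 tested on malate dehydrogenase precursor, nonspecific proteolysis can give the mature band, so first retest both proteins on thiolase and citrate synthase precursors. Even full-length enzyme from bacteria may fail, in which case rely on complementation.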